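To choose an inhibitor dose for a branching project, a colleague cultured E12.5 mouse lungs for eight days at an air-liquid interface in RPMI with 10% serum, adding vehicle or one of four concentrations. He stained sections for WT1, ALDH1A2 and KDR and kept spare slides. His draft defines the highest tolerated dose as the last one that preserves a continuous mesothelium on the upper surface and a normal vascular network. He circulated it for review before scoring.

A dose picked by this rule could be far too low, and the rule might even declare the vehicle toxic. In lungs cultured this long, WT1, ALDH1A2 and KDR can lose their in vivo patterns with no drug present. Neither scoring the upper surface nor pairing two mesothelial markers gets around that.

He should first stain spare slides from independent day-eight vehicle cultures alongside identically processed, uncultured E14.5 lung. Correct staining confined to the uncultured tissue would implicate culture itself. He should also try EMCN for vessels, TAGLN or ACTA2 for smooth muscle and POSTN for matrix, since these tend to keep their patterns, and define tolerance using those that prove reproducible.

Unless the vehicle cultures validate WT1 or ALDH1A2, mesothelium should be reported as not assessable and play no part in dose selection. Support for this caution is limited and qualitative, and altered staining need not mean lost cells, so his own controls must decide. Coded vehicle explants should score as normal under the revised rule before he ranks any doses.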